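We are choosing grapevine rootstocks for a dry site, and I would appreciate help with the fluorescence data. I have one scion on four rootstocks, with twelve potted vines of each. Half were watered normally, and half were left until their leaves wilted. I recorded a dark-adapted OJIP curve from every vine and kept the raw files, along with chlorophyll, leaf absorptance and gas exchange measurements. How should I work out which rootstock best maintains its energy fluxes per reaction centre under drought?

Calculate the fluxes both with and without a correction for photosystem II connectivity before ranking anything. The standard equations assume independent units. When closed centres pass excitation to open neighbours, the early rise flattens and every flux per centre is underestimated. Wilting can reduce connectivity sharply, so your watered vines may be underestimated more than your dry ones. That alone could look like a drought response or reorder the rootstocks.

1. Extract F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms, and the maximum Fm. Confirm that your instrument is reliable at 50–100 µs, and use F50 as the origin throughout.

2. Calculate the standard values.
   - φ = 1 − F50/Fm
   - VJ = (FJ − F50)/(Fm − F50)
   - M0 = 4(F300 − F50)/(Fm − F50)
   - TR/RC = M0/VJ
   - ABS/RC = (TR/RC)/φ
   - ET/RC = (TR/RC)(1 − VJ)
   - DI/RC = ABS/RC − TR/RC

3. Compare the observed early rise, W, with that expected of independent units, WE, to obtain curvature C and connectivity p.
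   - W = (F100 − F50)/(FJ − F50)
   - WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
   - C = (WE − W)/[VJ × W × (1 − WE)]
   - p = C/(C + VJ)

4. Inspect traces with negative or extreme C, since it rests on a small difference between readings. A sigmoidal rise gives W below WE and p between zero and one.

5. Multiply all four fluxes by that vine's own 1 + C. This step matters most, because a single pooled factor would preserve the bias between groups.

6. Test rootstock, watering and their interaction for p and both sets of fluxes, and report them together. If C is similar everywhere, the ranking should barely move. If an effect disappears or reverses, say that it depends on the connectivity model.

The corrected values are model estimates, with support from few species and a debated interpretation of curvature. Before choosing a rootstock, check which version agrees with chlorophyll content and CO₂ gain per absorbed photon.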